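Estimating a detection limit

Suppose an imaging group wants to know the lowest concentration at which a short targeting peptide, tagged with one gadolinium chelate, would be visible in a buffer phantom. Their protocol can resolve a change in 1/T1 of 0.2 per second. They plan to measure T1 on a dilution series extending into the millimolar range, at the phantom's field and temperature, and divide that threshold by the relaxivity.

The limit depends on the dilute relaxivity. Such a peptide's r1 can double between roughly 20 µM and 2 mM, and the good bet is that its molecules stick together. One fitted slope could then promise detection at half the concentration really needed.

Instead, compute r1(c) = [1/T1(c) − 1/T1(buffer)]/c at about 0.02, 0.2 and 2 mM Gd, with times in seconds and carefully replicated blanks. If the values agree, use the slope. If they climb, first tabulate them by concentration, then take the limit as the concentration where c × r1(c) reaches 0.2 per second.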